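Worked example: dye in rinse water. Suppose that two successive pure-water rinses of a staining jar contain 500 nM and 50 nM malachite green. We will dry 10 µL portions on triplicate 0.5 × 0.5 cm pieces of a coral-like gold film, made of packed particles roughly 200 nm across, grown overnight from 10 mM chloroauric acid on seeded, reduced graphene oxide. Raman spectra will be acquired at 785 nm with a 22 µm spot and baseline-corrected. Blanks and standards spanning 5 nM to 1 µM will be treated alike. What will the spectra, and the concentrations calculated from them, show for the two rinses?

Both rinses should show the malachite green fingerprint, strong in the first and clearly weaker in the second. The calculated concentrations should be close to 500 nM and 50 nM, a roughly tenfold fall, within the scatter of the triplicates.

The dye adsorbs as the drop dries, and the gaps between gold particles enhance its Raman scattering at 785 nm. Bands should appear near 800, 915, 1170, 1365 and 1615 cm⁻¹, at the same positions in both samples. The blanks may show broad graphene bands near 1320 and 1600 cm⁻¹, which makes the 1170 cm⁻¹ band convenient for measurement.

Could the first rinse saturate the surface and hide the difference? A 10 µL portion at 500 nM contains 5 pmol, or about 3 × 10¹² molecules. At roughly 1 to 2 nm² each, these cover 0.03 to 0.06 cm², whereas each piece offers 0.25 cm² before its roughness is counted. Coverage is therefore well below a monolayer. The strongest enhancing sites may fill early, so peak heights need not differ by exactly tenfold, but the standards bracket both samples and share that curvature. They also dry in the same way, from the same solvent, and each 22 µm spot averages over thousands of particles.

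Reading each mean intensity against the calibration curve thus shows that the second rinse contains about a tenth of the dye concentration of the first.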